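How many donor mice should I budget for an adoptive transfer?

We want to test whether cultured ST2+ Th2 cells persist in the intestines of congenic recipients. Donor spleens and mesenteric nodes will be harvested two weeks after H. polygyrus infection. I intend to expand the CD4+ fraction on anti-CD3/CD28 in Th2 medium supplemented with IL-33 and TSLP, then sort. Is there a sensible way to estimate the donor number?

Drop the anti-CD3/CD28 before budgeting. Your donors' Th2 cells are already primed, and those antibodies depress both ST2+ percentage and yield, even in IL-33. Five days on uncoated plastic with just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 produces tissue-resident-like cells. You don't need IL-4 or anti-IFN-γ, and TSLP adds no yield unless IL-25 accompanies it. Pilot that culture, then divide the total cells required by the GATA3+ST2+FOXP3− yield per donor, allowing for sorting losses. Whether these cells establish residence remains unproven, so start with a small transfer.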